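Every 80 ångströms along a fully coated microtubule sits a motor protein, and that repeat produces a diffraction line that microscopists use to judge coverage. Now let the motors wobble. They are all still attached, but the line fades, because it reports order as well as occupancy.

Turn to the mouse brain, where c-fos staining is the routine sign of an activated neuron. Stimulate an engineered Gs-coupled receptor in hunger neurons, and the animal can overeat for days while c-fos shows no detectable change. We don't know why. These cases share a logic: the evidence we demand goes beyond the thing we care about.

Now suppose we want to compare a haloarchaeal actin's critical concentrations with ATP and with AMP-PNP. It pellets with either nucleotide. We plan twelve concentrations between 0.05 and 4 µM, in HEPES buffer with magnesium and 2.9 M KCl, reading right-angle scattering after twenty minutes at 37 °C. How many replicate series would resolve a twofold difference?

Before calculating, notice that we are again relying on a property that the product need not have, and that a sample-size formula assumes there is a signal to average. Polymer is our bound motor or our working receptor. Strong scattering is our diffraction line or our c-fos. Without it, we would fit breakpoints to noise and miss a real difference between nucleotides.

As it happens, this actin's ATP polymer can remain undetectable by scattering even after three hours. It needs a crowding agent, probably to collect filaments into bundles. So pilot the top concentration with 17.6% PEG 8000, adjusting until ATP gives a clear signal and ADP stays near background. Incubate each series for three hours, read at 315 nm and subtract PEG blanks. Expect critical concentrations close to those from PEG-free pelleting, and verify that for both nucleotides. Only then use the spread among pilot breakpoints to choose your number of replicates.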